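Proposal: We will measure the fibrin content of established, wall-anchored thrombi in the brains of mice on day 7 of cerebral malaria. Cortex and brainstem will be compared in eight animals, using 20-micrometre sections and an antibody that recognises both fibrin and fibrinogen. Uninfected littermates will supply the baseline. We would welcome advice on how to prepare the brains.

Review: The customary preparation empties the vessels before their contents are measured, which raises the question of what else leaves with the blood. Rinsing distorts a measurement when part of the target is loose enough to be carried off. That matters when dating the onset of clotting in this model, because the first coagula drift and dissolve, and perfusion probably removes them, making onset look late.

Your target, however, consists of established thrombi fixed to the wall. It has no drifting portion, and firmly lodged material is what perfusion leaves in place. Clearing the blood also removes plasma fibrinogen that your antibody would otherwise stain.

Use ordinary perfusion under deep anaesthesia, with saline followed by 4% paraformaldehyde. Prepare the littermates identically, set the staining threshold from their sections, and compare regions with the mouse as the replicate.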